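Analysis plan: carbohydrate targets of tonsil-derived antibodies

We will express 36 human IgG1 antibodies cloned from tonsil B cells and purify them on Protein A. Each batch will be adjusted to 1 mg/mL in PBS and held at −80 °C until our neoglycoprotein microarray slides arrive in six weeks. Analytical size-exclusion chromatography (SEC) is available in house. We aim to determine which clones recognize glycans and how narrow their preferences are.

IgG frozen without protection can acquire binding that resembles true specificity, even when SEC looks normal. We will therefore stabilize every sample before freezing and assess its condition on the array.

1. Purification. We will neutralize eluates immediately, since minutes in strong elution acid can cause similar artifacts, and follow with preparative SEC where possible. An antibody against a known protein will undergo identical purification and storage.

2. References. We will measure concentrations before adding anything, retain unfrozen portions, and profile these as soon as slides arrive.

3. Stabilization. Before any freezing, 400 µL of antibody will receive 100 µL of 1 M trehalose, giving 0.2 M trehalose and 0.8 mg/mL IgG. Trehalose leaves absorbance readings, SEC and labeling possible. Competition with glucose-binding antibodies is untested, so suspected cases will also be stored in 1% bovine serum albumin (BSA), using one volume of 10% stock to nine of antibody.

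4. Storage. We will quickly freeze 20 µL aliquots, keep them at −80 °C, and thaw each once in water.

5. Quality assessment. Fresh control antibody will be compared with portions deliberately freeze–thawed in PBS or exposed to acid. Spots that gain signal will be designated artifact-prone. We will also watch dinitrophenylated BSA and the Kdo trisaccharide for freezing damage, and highly charged glycosaminoglycans for acid damage.

6. Hit calling. Signals that follow charge, depend on one linker or appear in the control will be flagged. Binding to related glycans will count as support. Clones binding only artifact-prone spots will be set aside, at the risk of losing a true binder.

7. Confirmation. Important flagged clones will be retested after preparative SEC or fresh expression, since stabilizers are not known to reverse damage. Hits will require an independent assay.

Evidence for this protection is limited to short-term freezing, so we will compare stored samples with their unfrozen references.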